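An assay that responds to several substances overstates whichever one receives all the credit. Fat cells, for example, are isolated in albumin, some of which survives washing. A protein assay counts it along with the cells' own scant protein, so gels receive less cellular material than intended.

Similarly, a dye that attaches to surface amines labels the membrane vesicles that purify alongside virus-like particles. Although a minority, the vesicles can take nearly all the dye, making the intended particles seem well labelled. In both cases, something that survives purification also answers the assay.

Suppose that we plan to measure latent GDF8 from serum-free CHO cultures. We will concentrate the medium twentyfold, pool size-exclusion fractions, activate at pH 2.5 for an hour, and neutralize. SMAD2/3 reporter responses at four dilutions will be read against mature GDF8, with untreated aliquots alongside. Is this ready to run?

Here too a partly purified mixture meets a detector of broad specificity, so any responsive companion will be counted as product. Host proteins correspond to the albumin and vesicles, and the reporter also senses TGFβ and activins. Mock-purified HEK293T medium can signal after acid, possibly through latent TGFβ, and CHO medium should be suspected until checked. A latent contaminant would be silent untreated and dose-dependent afterward, passing both controls while inflating the yield.

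The plan therefore needs to count only activity that a selective antagonist blocks. Assay non-saturating dilutions with and without 100 nM GASP1, confirming that it silences a comparable dose of standard. Convert both responses to concentrations, subtract, and multiply by the dilution factor. The resistant signal should resemble that of empty-vector medium purified and acidified identically. Finally, confirm activation without acid, using reporter cells transfected a day earlier with TLL2, a protease that activates GDF8.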